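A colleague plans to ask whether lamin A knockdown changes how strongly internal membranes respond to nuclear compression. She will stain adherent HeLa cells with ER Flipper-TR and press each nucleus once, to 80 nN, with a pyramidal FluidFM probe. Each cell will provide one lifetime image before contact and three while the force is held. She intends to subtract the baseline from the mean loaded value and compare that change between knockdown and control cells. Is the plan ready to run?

Yes, the subtraction answers her question.

The known difficulty with this combination of probe, dye and cells comes when the probe leaves. After a pyramid is withdrawn from a deeply indented HeLa nucleus, lifetime climbs above its loaded value in the ER, at the nuclear envelope and at the contact site. Anyone who labels those frames as recovery gets the direction wrong. Her four images, however, are all taken before withdrawal. Each cell is also pressed only once, so no baseline follows an earlier retraction from that cell. Whatever causes the rise, it cannot enter her data.

She can follow the ordinary loading analysis:

1. Use the same probe shape, approach speed, force and imaging times in both groups, so that the cells receive comparable loads.
2. Record the baseline and the three loaded images, letting the last acquisition finish while the force is still held.
3. Outline the ER, envelope and contact site separately. A probe does not affect them equally, and a whole-cell average could hide a local response.
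4. Fit the decays by two-exponential reconvolution, fix the short component within each image and report the long component.
5. For every cell and region, subtract the baseline lifetime from the mean of the three loaded lifetimes.
6. Compare these changes between knockdown and control, with each cell contributing one value per region.

Her report should name the probe shape, because it influences where the response appears. Sharpened cylinders give a larger increase at the contact site and a smaller one in the ER. They are useful for following recovery, but they also deform the nucleus more and puncture at lower force, and her question gives her no reason to accept those costs.

She should keep the pyramid and run the experiment as written.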